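A standard fruit fly vector is meant to keep an introduced gene quiet until an activator is supplied. Yet with several potent Wnt signals as cargo, injected animals die without any activator, probably from promoter leak. The general point is that a sensitive system can detect what remains of something supposedly off.

Microscopists can meet this when choosing a blank.

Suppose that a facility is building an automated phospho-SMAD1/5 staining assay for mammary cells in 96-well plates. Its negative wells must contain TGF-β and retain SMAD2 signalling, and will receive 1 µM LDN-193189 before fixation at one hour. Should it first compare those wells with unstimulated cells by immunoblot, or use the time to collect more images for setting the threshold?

The blank rests on suppression that nobody has measured, and any remnant will be counted as background. The drug corresponds to the quiet promoter, and the antibody to the sensitive embryo. The threshold would sit too high, hiding weakly positive cells however many images were collected.

Blot first. Although this dose eliminates BMP-induced phospho-SMAD1/5, it leaves some of the TGF-β-induced signal, possibly because inhibited ACVR1 still delivers SMAD1/5 to TGFBR1. Supplement it with 0.125–0.25 µM of the TGFBR1 inhibitor SB-431542. For the negative wells, use the lowest dose that brings phospho-SMAD1/5 down to the unstimulated level with phospho-SMAD2 largely unchanged.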